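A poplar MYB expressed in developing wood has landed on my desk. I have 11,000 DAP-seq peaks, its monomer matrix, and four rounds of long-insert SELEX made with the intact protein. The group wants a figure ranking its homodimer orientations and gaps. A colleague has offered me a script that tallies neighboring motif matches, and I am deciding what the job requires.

I should learn complete dimer motifs from the SELEX reads before ranking anything. Where halves abut, one may look nothing like the monomer, so the script could score my leading arrangement near zero. I will grow each matrix from an enriched seed plus its one-mismatch variants, leaving both halves free, then compare hits in peaks and shuffled peaks. For any unfamiliar half, I will swap its informative bases and scan again. A severalfold drop argues that it contributes, while little change suggests its normal partner carries the signal. Drastic cases are sparsely documented, so this MYB needs its own test.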